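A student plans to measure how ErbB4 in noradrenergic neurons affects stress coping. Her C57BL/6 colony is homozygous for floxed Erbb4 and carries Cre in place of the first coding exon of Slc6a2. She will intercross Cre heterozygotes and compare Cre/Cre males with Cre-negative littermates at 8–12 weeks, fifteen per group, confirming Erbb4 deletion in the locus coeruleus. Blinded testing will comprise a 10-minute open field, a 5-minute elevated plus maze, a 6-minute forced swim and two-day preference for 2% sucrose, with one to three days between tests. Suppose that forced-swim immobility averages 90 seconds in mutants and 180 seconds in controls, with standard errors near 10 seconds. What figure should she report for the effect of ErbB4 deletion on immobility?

She should report no figure for the effect of ErbB4 deletion, because this comparison cannot isolate it. She can report that Cre/Cre mice were immobile for 90 seconds less than controls, with a 95% confidence interval of roughly 60 to 120 seconds, but that difference belongs to the combined loss of two genes.

The reason lies in where Cre sits. Carrying Cre often has little effect on behaviour, but here it replaces the first coding exon of Slc6a2, which encodes the norepinephrine transporter. Mice with two copies have no intact transporter gene, whereas their Cre-negative littermates have two. Her mutants are therefore transporter knockouts as well as conditional Erbb4 knockouts.

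Without the transporter, released norepinephrine is cleared slowly. This is the protein blocked by antidepressants such as desipramine, and reduced forced-swim immobility is a characteristic response to blocking it. Its loss pushes in the observed direction and could plausibly account for the entire 90 seconds. Blinding, littermate controls and confirmation of Erbb4 deletion do nothing to separate the two causes.

She should instead use mice with a single Cre allele in both groups, comparing Erbb4 flox/flox animals with Erbb4 wild-type littermates. This means introducing a wild-type Erbb4 allele into her colony and breeding from flox/+ parents. Both groups will then have one working transporter gene and the same Cre dose, and the difference between them will estimate the effect of deleting ErbB4.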